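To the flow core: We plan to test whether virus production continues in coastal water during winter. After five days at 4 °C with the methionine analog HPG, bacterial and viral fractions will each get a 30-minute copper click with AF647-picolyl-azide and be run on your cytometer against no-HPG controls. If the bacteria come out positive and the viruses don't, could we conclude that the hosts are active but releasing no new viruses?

That argument uses an easy target to vouch for a difficult one. A strong positive control shows that the chemistry works, but cannot show that it is sensitive enough for something far fainter. Below the detection limit, present and absent look the same.

A bacterium contains vastly more taggable protein than a virion. Half an hour usually labels cells well, yet can leave new virions within the noise. You could thus get exactly that pattern while viruses are being released, and report a winter shutdown that isn't there.

Before interpreting a negative, give the viral fraction a long reaction without oxygen and with very dilute dye, which can lift its signal and reduce background. Pass argon through all solutions, and combine the washed particles with 0.1 µM dye, 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM aminoguanidine and 25 mM fresh ascorbate. Allow six hours at room temperature in dark, tightly closed tubes, treating the no-HPG control identically. We'll run these beside your 30-minute samples without changing settings. If a population appears, the short click was hiding it. If none does, report that new viruses were undetectable even after the six-hour reaction.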